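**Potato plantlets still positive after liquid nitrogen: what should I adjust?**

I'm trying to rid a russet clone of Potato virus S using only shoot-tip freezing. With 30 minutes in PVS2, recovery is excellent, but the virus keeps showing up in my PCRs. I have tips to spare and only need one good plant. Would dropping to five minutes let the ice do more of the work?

**Best answer:** Go much longer instead. Five minutes will probably give you fewer plants that are just as infected, and a modest increase is unlikely to help either. Push exposure until only 3–5% of frozen tips grow real shoots. Bracket that point with 120, 135 and 150 minutes at 22°C, and keep the freezing step, because PVS2 alone won't clear it. Then run upwards of 200 tips. The evidence is sparse, so verify each plant by RT-qPCR at three months and again after three months in the greenhouse.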